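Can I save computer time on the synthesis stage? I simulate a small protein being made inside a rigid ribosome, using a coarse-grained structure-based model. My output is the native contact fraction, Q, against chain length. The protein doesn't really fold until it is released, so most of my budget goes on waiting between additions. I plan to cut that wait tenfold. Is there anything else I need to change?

The usual reasoning is that less waiting can only lower Q, making it harmless for a protein that folds after release, but this forgets that the chain must also travel down the tunnel. When residues arrive faster than it diffuses outward, they appear to bunch up, and Q can come out too high. Your tenfold cut could be enough to cause this.

For a rough warning, measure how long a released chain takes to escape. A wait far shorter than that is suspect.

Then test the change directly. Run about 40 independent trajectories at the proposed wait and 40 at ten times that wait. Plot mean Q against length, with standard errors across trajectories. Accept the shorter wait only if the curves agree throughout. If it gives higher Q, reject it and check your original setting against a tenfold slower one too.

The crowding explanation is an inference from narrow evidence, and the threshold probably varies with friction and tunnel shape. You can probe it by pausing growth and seeing whether the extra contacts fade.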